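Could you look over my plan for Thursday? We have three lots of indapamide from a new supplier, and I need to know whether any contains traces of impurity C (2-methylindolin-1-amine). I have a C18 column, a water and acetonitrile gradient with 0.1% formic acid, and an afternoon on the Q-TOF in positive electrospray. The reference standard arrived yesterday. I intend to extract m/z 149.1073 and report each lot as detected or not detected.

Make 147.0917 your main trace and keep 149.1073 as backup evidence. This amine oxidises easily, possibly in the source, so much of it can turn up two hydrogens light. Your current plan could clear a contaminated lot.

Begin Thursday with freshly dissolved standard, using full scan and low collision energy. Plot the two masses individually at about ±0.003 Da. Then spike an indapamide solution and keep whichever ion repeatedly gives better signal-to-noise. Evidence for the lighter ion comes from a single instrument, so trust your own result. At the lowest levels, a missing minor ion should not cancel a detection.

Only count a peak at the standard's retention time. The degradant 2-methylindol-1-amine protonates to the very same formula as your main ion, so inject that as well if you can get it.

Repeat spikes at several levels through the afternoon to see whether response and ion ratio hold. If a lot looks clean, check 145.0760 for further oxidation and negative-mode 233.9633 for the partner acid before saying anything about hydrolysis.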